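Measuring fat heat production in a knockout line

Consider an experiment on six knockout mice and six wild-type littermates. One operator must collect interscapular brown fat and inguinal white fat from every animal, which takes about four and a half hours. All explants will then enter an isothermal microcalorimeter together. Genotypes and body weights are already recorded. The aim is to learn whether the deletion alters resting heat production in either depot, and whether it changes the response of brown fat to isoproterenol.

Keep the explants in nutrient-containing medium at 37 °C from dissection until loading. Both depots tolerate up to six hours this way without detectable loss of basal heat, so there is no need to cool them against rundown.

Ice lowers the very quantity being sought. Even with the mitochondrial preservation buffer BIOPS, expect brown fat to lose up to about half its basal output, and do not expect equilibration in warm medium to restore it. Because stimulated output is spared, a twofold isoproterenol response can appear closer to threefold. A vigorous response therefore cannot certify the baseline.

1. Prepare high-glucose DMEM containing stabilized glutamine, HEPES and 1% bovine serum albumin, and warm it to 37 °C.
2. Dissect knockouts and littermates alternately. Take roughly 4–22 mg of brown fat and 40–175 mg of inguinal fat per piece, always from the same inguinal region.
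3. Place each piece straight into the warm medium, and load within six hours of the first harvest.
4. Weigh the pieces and transfer them to assay DMEM. For a 200 µL fill, medium in µL equals 200 minus tissue mass in mg, assuming 1 mg/µL. Thus, 90 mg of tissue receives 110 µL. Equal fills provide comparable oxygen.
5. Add isoproterenol where required, seal immediately, and equilibrate for about 45 minutes.
6. Subtract the signal from medium-only vials and express heat per gram. Use the same interval throughout, chosen before the cumulative curves level off, as inguinal curves may in long runs.

Support for warm holding comes from few samples, and modest losses remain possible. To check locally, include wild-type tissue taken at the start and comparable tissue taken immediately before loading. Within each depot, report the held-to-fresh ratio of absolute basal heat per gram with its confidence interval. Longer waits and holding at room temperature would each need their own validation.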